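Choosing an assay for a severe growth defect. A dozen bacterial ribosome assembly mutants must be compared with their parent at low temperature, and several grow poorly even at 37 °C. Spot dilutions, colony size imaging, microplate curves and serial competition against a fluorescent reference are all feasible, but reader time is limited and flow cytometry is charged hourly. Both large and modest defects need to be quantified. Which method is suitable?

I'd use colony size imaging, which quantifies large and modest defects without reader or cytometer time. Serial competition loses very sick mutants too quickly, and spot dilutions are only semiquantitative.

Plate about 50 to 100 cells from three independent cultures per strain at 20 °C and 37 °C, including the parent in each batch. Image repeatedly and compare radial expansion rates and appearance times, since a single endpoint confounds lag with growth. Normalise to the parent at each temperature to separate cold sensitivity from general sickness.

Start from freezer stocks and watch for unusually large colonies, because suppressors arise readily in ribosome mutants.

Reserve competition for mutants indistinguishable from the parent, and microplate curves for the few needing true doubling times.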